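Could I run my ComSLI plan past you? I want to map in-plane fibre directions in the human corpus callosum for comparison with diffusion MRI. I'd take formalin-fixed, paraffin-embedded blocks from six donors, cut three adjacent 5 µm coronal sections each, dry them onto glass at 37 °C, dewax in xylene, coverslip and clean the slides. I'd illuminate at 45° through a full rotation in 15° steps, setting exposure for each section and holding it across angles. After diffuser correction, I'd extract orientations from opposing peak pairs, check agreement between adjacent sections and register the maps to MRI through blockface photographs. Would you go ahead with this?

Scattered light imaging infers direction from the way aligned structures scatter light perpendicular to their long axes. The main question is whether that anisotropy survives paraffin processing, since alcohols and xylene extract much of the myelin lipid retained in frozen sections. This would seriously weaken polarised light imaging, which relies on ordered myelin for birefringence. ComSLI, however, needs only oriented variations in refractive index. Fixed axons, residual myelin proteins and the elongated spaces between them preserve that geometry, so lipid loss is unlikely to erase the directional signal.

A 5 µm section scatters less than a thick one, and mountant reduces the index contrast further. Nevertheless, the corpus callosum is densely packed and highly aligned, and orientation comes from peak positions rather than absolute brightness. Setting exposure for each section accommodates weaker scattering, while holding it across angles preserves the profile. When would the low contrast of a dewaxed, unstained section become too little? The danger lies in tissue such as gray matter, where fine, dispersed fibres give weak peaks that could disappear into noise. This plan concerns only callosal white matter, where many parallel fibres contribute to the same peak pair.

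The geometry is also suitable. Much of the callosal body runs near the coronal plane, and 24 angles should locate its broad peaks. Cleaning and diffuser correction limit artefacts, adjacent sections expose local damage, and blockface photographs provide a route back to MRI space.

Dewaxing is therefore likely to cost brightness while leaving these orientations measurable, and it is reasonable to go ahead as planned.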